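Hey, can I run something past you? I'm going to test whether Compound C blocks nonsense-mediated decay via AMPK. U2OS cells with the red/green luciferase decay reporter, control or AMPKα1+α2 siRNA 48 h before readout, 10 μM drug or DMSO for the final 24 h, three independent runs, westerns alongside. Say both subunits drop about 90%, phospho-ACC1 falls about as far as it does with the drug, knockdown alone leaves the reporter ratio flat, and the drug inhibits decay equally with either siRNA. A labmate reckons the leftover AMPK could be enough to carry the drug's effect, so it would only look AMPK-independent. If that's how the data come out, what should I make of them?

Compound C inhibits AMPK, so if it blocks decay that way, removing AMPK activity should mimic it. Phospho-ACC1 tells you how much activity you've removed. For the leftover kinase to explain things, it would have to sustain completely normal decay after knockdown, yet fail to do so when the drug lowers activity by about the same amount. That's a stretch, especially as cells with a tenth of the kinase respond to the drug no differently.

I'd conclude that Compound C inhibits decay independently of AMPK in these cells, which is quite plausible for a compound with so many other targets. Show the phospho-ACC1 blot beside the reporter data, since it answers your labmate.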